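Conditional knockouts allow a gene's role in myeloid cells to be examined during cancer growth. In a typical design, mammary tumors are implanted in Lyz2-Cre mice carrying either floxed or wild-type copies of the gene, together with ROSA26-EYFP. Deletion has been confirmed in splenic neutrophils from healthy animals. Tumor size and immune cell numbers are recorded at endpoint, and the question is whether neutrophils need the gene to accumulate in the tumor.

Before interpreting the counts, establish which cells were targeted in the tumor itself. Validation in healthy spleen may not carry over. Even with two Cre alleles, EYFP may appear in just a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells, while lung neutrophils fare better and nearly every alveolar macrophage is marked. Published experience is uneven, so verify the pattern in each model.

For each genotype, define populations by surface markers in endpoint tumor, blood and lung, and measure their reporter-positive fractions against a tumor-bearing Cre-negative animal. Next, sort positive and negative cells and assay genomic recombination. Test the floxed gene separately from the reporter, because loci recombine at different rates and a dark cell is not necessarily undeleted. Compare reporter-positive cells between mutants and controls with equal Cre and reporter copy numbers.

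If few neutrophils have lost the gene, unchanged numbers say little about its function. A large change may instead arise indirectly from better-targeted cells, such as macrophages. Test that possibility by depletion or adoptive transfer.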